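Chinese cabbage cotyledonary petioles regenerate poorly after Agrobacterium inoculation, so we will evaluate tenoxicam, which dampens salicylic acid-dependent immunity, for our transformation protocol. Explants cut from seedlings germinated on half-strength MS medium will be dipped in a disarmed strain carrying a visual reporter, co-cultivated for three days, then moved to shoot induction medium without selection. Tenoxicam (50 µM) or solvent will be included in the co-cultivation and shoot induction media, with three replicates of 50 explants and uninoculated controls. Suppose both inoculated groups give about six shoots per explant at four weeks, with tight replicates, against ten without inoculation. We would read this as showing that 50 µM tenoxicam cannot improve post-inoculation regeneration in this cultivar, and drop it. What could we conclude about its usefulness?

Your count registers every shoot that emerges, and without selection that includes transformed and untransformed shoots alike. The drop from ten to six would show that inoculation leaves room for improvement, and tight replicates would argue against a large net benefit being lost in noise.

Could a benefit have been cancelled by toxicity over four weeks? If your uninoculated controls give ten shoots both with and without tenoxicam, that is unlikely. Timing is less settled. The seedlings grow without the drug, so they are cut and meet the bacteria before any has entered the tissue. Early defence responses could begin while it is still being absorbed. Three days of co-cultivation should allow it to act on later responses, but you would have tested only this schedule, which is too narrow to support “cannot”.

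That gap bears directly on your decision, because an inhibitor may prevent a response that it cannot undo. If the damage to regeneration is set in motion around the dip, you would see six shoots in both groups even with a useful drug. The simplest way to have it acting by then is to grow the donor seedlings on it.

I can't tell from immune signalling alone whether the early hours matter that much, or whether seedlings would benefit. It takes experimental evidence to know, and what little there is favours early treatment. Chinese cabbage germinated on 50 µM tenoxicam tends to give around a third more shoots after infection, whereas dosing at either of your two stages brings no gain. Why it works that way has not been established.

So you could conclude only that starting tenoxicam at inoculation doesn't improve regeneration in this cultivar. I would keep it and add an arm with 50 µM in the half-strength MS germination medium alone, alongside seedlings germinated on solvent. Dip and culture both identically, at your planned replication, and count shoots at four weeks. Expect a partial recovery, and judge the compound on that result.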